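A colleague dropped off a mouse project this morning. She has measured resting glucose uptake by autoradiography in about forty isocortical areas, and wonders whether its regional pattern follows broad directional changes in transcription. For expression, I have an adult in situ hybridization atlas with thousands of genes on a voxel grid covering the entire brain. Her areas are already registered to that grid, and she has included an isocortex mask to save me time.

Her mask needs to wait until I have the gradients. Isocortical voxels resemble one another, so masking now would cost me the forebrain-to-hindbrain and other contrasts that may best expose axes crossing the cortex.

I will standardize each gene over all brain voxels and fit partial least squares against three standardized coordinates: distance from the midline, front-to-back position and height. Neighboring voxels are similar, so I will choose the component count by withholding spatial blocks. I should not insist on three, because the third human gradient may have no mouse counterpart.

After refitting on the full grid, I can apply the mask, average each component's scores within her areas and put them together in a regression for uptake. That needs a spatially matched null and a position-only baseline.

I am borrowing an idea with slim support from human cortex, so I will also fit isocortex alone and bootstrap the difference in R². Subsampling the whole brain to the isocortical voxel count will help show whether any gain comes from anatomical range or merely more data.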